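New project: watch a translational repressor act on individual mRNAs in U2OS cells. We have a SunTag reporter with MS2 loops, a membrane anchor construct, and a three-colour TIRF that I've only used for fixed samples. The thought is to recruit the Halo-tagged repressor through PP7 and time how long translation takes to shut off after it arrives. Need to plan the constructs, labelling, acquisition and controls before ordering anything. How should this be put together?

Make recruitment inducible, because a direct PCP fusion will bind before you start watching. I'd fuse tandem PCP to FKBP and the Halo-repressor to FRB (T2098L), then add the rapalog AP21967 at about 250 to 500 nM. Avoid rapamycin, which itself represses translation. The rapalog can weakly inhibit mTOR too, so abscisic acid dimerisation is a good fallback. If possible, remove the repressor's own RNA-binding activity.

Check your anchor before ordering, since many use PCP and would compete. Anchor through MS2 instead, with MCP-mScarlet-CAAX, and add about twelve PP7 loops to the 3' UTR, separate from the MS2 array. Tandem PCP can leave a loop within seconds in cells, so one or a few loops may give only intermittent repressor. More loops let visits overlap and make arrival easier to see, though they're less physiological. Use an inducible 24xSunTag reporter with a degron to clear finished protein, and read translation with scFv-sfGFP. Make stable lines sorted for low expression, especially of the anchor, whose free pool can hide mRNAs. Label Halo with 100 nM JFX650 or JF646 for 30 minutes, then wash well.

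For live work you need 37 °C, focus lock, and CO2 or HEPES in phenol-red-free medium. Start with sequential 100 ms exposures every 10 seconds for RNA and SunTag, recording five minutes of baseline and 30 to 45 minutes after addition. Image Halo for 500 ms every 2 seconds to catch brief visits, and pilot this for bleaching and to see how steadily your fusion stays. Use the lowest workable power, register channels with beads, and add prewarmed drug without moving the dish.

Align traces to the start of sustained repressor signal on each mRNA, keeping those that flicker and noting earlier visits. SunTag fades only as loaded ribosomes finish, which takes roughly five to eight minutes for 1,500 codons, so compare against run-off with 2 µg/ml harringtonine. Extra delay estimates the time to repress initiation, though slower elongation or gaps in occupancy would also prolong the decline. Score lost mRNAs separately from silenced ones.

The key controls are FRB-Halo without repressor plus rapalog, a reporter without PP7 loops, and vehicle alone for bleaching and spontaneous shutoff. Puromycin at 100 µg/ml should clear genuine translation spots within a couple of minutes. Before building lines, confirm by transient transfection that a direct PCP fusion represses your reporter at all.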